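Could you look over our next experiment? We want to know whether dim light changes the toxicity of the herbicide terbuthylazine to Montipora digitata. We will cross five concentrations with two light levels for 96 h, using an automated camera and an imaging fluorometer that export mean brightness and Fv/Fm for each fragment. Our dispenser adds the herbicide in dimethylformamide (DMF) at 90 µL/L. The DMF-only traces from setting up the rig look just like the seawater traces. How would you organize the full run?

Take the DMF out first. At your dose, this coral can extrude its digestive threads, the mesenterial filaments, while brightness and Fv/Fm hold steady even at far higher doses. Your rig would export normal numbers from stressed animals.

1. Make a saturated stock by stirring surplus herbicide in seawater, in glass, at test temperature for at least 48 h. Rest it for at least an hour, then remove the central 80% with a glass pipette, leaving particles behind.

2. Treat that stock as your ceiling and dilute with seawater. Pilot the spacing, because bleaching and death can lie hundreds of times apart in concentration.

3. Assign six individually housed fragments to every group, with seawater controls at each light level. Add a positive control of 38 µg/L nominal copper (80 µg/L CuCl₂), which should cause bleaching while sparing survival and Fv/Fm.

4. If DMF has to remain, equalize it at roughly 6 µL/L or less and add solvent controls under both lights. Have someone score filament ejection and deep polyp retraction with a stereomicroscope. If solvent controls show more than seawater controls, reduce the DMF and mark the results as potentially confounded. No safe dose is established, as the evidence rests on one clone in one laboratory.

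5. Replace solutions at 48 h and analyse them before and after use. Shorten the interval if more than 20% disappears. Use mean measured concentrations whenever 100 × measured/nominal lies outside 80–120%.

6. Calculate each fragment's greyscale brightness gain from images taken under identical lighting. Scale it over the experiment as 100 × (value − minimum)/(maximum − minimum), which gives a relative score only. Record deaths and tissue loss too.

7. Check negative controls against the proposed limits: all survive, no more than one loses tissue, starting Fv/Fm is at least 0.45, and scaled bleaching stays at or below 30%.

8. Fit curves for each light level, compare them, and base each toxicity conclusion on the lower of the bleaching EC50 and the LC50.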